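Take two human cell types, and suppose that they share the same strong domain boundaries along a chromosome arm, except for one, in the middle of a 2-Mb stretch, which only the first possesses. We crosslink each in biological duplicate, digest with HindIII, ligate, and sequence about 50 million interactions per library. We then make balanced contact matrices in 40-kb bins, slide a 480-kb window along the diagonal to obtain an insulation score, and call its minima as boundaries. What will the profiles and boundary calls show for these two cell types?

The insulation score sums contacts that cross each position, so it dips where a boundary separates neighbouring regions. We might wonder whether background contacts could hide these dips. Contacts due to simple proximity fall steeply with distance, but our window samples the same separations at every position, so they set a common baseline. Random ligations are scattered across the whole genome, and very few land in a window so near the diagonal. They make dips slightly shallower without moving them. With 50 million interactions, each window should pool roughly hundreds of contacts or more, which is ample for strong boundaries.

We will therefore see profiles that track each other along the arm, with shared minima called at the same positions, to within about a bin. In the middle of the 2-Mb stretch, both replicates of the first cell type will show a clear extra minimum, while those of the second will remain relatively high. We will call one additional boundary in the first, giving two domains of about 1 Mb where the second has a single 2-Mb domain.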